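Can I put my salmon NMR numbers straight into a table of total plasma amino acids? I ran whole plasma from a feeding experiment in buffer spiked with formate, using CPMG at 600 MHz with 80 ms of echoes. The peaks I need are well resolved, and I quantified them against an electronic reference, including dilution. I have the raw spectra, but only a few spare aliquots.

Best answer: They probably read low. Transient protein binding suppresses CPMG peaks, but also widens them, which lets you rescue your existing spectra.

Record protein-free standards under matching conditions. For each fish and compound, take one line's width at half height and subtract its standard's width. Then subtract formate's sample-minus-standard width to remove shimming differences. At your settings, multiply the concentration by about 1 + 0.567 × the Hz left over, so 0.30 Hz adds 17%.

That empirical slope may not transfer exactly to salmon, so methanol-extract your spares to check it.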